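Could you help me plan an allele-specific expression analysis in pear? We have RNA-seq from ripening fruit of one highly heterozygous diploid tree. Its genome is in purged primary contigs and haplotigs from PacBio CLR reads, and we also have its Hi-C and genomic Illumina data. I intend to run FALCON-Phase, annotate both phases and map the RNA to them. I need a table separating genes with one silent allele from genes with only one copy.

The usual route is to phase with defaults and pair genes between the two pseudohaplotypes, but that can corrupt your table twice. Placement cuts haplotigs down to their aligned spans, deleting haplotype-specific ends and their genes, sometimes tens of megabases in all. Pseudohaplotypes also borrow primary sequence where no haplotig exists, so a single-copy gene can appear as two identical alleles.

Fix the reference before mapping any RNA.

1. Record baseline completeness with Merqury and your genomic short reads.
2. Compare default minced length with the combined input, allowing for unplaced haplotigs. If little disappears, leave the code alone.
3. Otherwise, change the placement script so that every placed haplotig starts at zero and ends at its full length. Its alignment still anchors it. Mince again and phase.
4. Repeat Merqury on both phases combined. The half-depth peak of missing k-mers should hardly grow.
5. Annotate pseudohaplotypes, but determine copy status from unzip-style haplotigs aligned to the phased primaries.

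The edit has had little testing and does not guarantee correct phase. Before calling a gene single-copy, check genomic depth and reads crossing its breakpoints.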